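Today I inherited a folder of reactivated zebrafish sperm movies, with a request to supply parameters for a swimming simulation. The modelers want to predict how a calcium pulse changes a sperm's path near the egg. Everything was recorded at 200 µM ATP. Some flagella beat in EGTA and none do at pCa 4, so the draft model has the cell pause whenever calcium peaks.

That pause could build a buffer artifact into every simulated path. Higher ATP accelerates demembranated flagella but reactivates fewer, and 200 µM can silence them in calcium while sparing some in EGTA. Since that boundary is uncertain, I will check 50, 100, 150 and 200 µM in both solutions, with 50 µM ADP for more consistent frequencies. We will refilm both wherever the most cells beat steadily at pCa 4. Only then will I send curvatures, with a warning that reactivated frequencies are too low to represent living sperm.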